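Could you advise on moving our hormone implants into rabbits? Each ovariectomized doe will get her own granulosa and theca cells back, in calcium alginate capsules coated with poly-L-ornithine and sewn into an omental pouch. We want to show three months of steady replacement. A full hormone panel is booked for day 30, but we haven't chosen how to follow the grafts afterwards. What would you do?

Rejection is what most people would ask about, but each doe is receiving her own cells.

I would think about the months those cells must spend inside a material that may not stay as you made it. Cells in altered surroundings can survive while making less of one product, so evidence of life is weak evidence of output. If you followed only gonadotropins and final histology, you could report steady replacement while estradiol was dwindling.

In rats, such capsules can lose estradiol output from about day 40-60, although progesterone holds, FSH and LH remain low, and the cells are mostly viable. Even rat results conflict between labs, so in rabbits this is a suspicion to test.

Assay estradiol itself every week through day 90, alongside the other hormones, and include ovary-intact and empty-capsule does. Divide the treated animals' excess over empty-capsule controls on day 90 by that on day 30. Steady output should give about one. If only estradiol drops, look to the gel before blaming luteinization. Calcification is one possibility, so stain early and late explants with von Kossa, and consider a matched strontium-gelled group, which has some slender support in rats.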